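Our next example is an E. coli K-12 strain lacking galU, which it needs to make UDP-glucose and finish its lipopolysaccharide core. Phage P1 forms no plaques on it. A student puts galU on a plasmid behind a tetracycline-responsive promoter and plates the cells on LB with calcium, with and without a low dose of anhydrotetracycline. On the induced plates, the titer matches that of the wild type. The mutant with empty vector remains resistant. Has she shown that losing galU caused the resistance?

Remember when an induced rescue can mislead you. If the inducer is a sugar, it may repair a sugar-metabolism mutant's phenotype by itself, even without a known bypass or measurable polysaccharide recovery. You then need the mutant lacking the gene on that same sugar before you believe the result. Now look at what she added. Anhydrotetracycline is not a sugar, so her induced and uninduced cells have the same sugars available. We can read this in the ordinary way. Returning galU restored infection, and she can report successful complementation.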